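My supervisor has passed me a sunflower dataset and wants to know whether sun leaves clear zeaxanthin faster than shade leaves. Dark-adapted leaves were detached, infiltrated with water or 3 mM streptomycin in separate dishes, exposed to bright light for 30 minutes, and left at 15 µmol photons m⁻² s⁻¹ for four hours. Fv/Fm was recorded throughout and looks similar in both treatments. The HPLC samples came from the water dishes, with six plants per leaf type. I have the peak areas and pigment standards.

Seeing streptomycin on the sheet makes me check which leaves supplied the pigments. In leaves that take it up, the drug can slow zeaxanthin epoxidation even though Fv/Fm matches the controls and the epoxidase is nuclear-encoded. The evidence for that is limited, but it would matter if I were using treated leaves to stand for normal ones.

Here, every pigment sample came from a water dish. Those leaves never met the drug, so it cannot have altered their recovery. I can do the ordinary analysis.

1. I will convert peak areas to molar amounts of violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z), using the standards.
2. For every sample, I will work out the de-epoxidation state, DEPS = 100 × (Z + 0.5A)/(V + A + Z). I will also record the total pool, because sun leaves often have a larger one.
3. I will plot DEPS against time for each plant, marking the dark-adapted baseline and the value at the end of the exposure. The recovery light was suitable for epoxidation.
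4. Because the leaf types may reach different peaks, I will subtract the baseline and express each recovery value as a fraction of that plant's initial rise.
5. I will estimate how long each plant takes to lose half of that rise. If a curve never gets there, I will record its time as longer than four hours.
6. I will compare sun and shade leaves with plants as the replicates, and report the difference with its uncertainty alongside the full curves.

If DEPS falls faster in the sun leaves, I will read that at face value as faster xanthophyll cycle recovery under these conditions. This question needs no drug correction, uptake test or thylakoid assay, so I can start on the calibration this afternoon.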